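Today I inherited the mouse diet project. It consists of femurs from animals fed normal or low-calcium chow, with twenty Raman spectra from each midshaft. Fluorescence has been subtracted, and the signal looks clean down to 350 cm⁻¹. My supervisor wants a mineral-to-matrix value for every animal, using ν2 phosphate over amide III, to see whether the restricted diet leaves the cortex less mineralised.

What would a simple integral contain? Besides phosphate, it would collect the organic shoulder at 380–410 cm⁻¹. That puts matrix in my numerator and proportionally overstates the poorest bone most. Trimming the window leaves some behind, while using the shoulder as a baseline point discards mineral signal.

So the shoulder needs its own curve. After removing any remaining slope with anchors around 370–378 and 495–505 cm⁻¹, I'll describe the pooled mean from 375 to 500 cm⁻¹ using five Gaussians, none negative. One stays between 388 and 397 cm⁻¹ for matrix. Four begin at 420, 430, 450 and 460 cm⁻¹ for phosphate, kept too narrow to cover the shoulder. Then I'll refit spectrum by spectrum with those shapes almost locked. Only the four phosphate areas, each 1.0645 × height × full width at half maximum, get summed and divided by amide III.

I'll distrust the result if restarts change the sum, a bump survives in the residuals near 393 cm⁻¹, or the organic area ignores amide III. Without independent calibration, I can report only relative mineralisation.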